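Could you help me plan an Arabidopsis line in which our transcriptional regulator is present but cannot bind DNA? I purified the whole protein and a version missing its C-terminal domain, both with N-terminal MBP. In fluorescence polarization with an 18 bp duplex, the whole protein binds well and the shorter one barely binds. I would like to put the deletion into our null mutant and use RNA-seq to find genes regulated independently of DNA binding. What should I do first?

Repeat the binding comparison with the MBP removed before you transform any plants. Your RNA-seq interpretation assumes that the deletion cannot bind DNA, and so far you know only that its MBP fusion binds one short probe poorly.

Having MBP on both proteins does not settle this. If it covers a second DNA-binding surface, the whole protein can still hold on through its C-terminal domain, while the truncation has nothing left. In a plant, without MBP, that truncation could bind DNA, and you would misclassify its target genes.

1. Predict DNA-binding residues along the entire sequence, ends included, and place future tags away from them.
2. Cleave both fusions, then remove MBP, protease and uncut protein. If cleavage fails, prepare both proteins with the tag at each end in turn.
3. Titrate tagged and untagged pairs against about 1 nM labelled duplexes of 20, 40 and 60 bp, with buffer and GC content matched. Longer DNA allows contacts that your probe may miss, so it can change the answer too.
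4. At each length, calculate R = KD(truncated)/KD(full-length). Divide tagged R by untagged R. A departure from one beyond replicate error means MBP changes the deletion's effect, and you should trust the untagged pair.
5. Check oligomerization, because losing a dimer interface could also alter gene expression.
6. Compare chromatin association in plant cells using both proteins tagged at either end, or untagged with an antibody that recognizes both. Equal expression and nuclear localization do not rule out interference.

Go ahead with the line if binding is lost whatever the tagging and probe length. If it only weakens, the domain contributes to binding, and you need a different mutant. Evidence for this artefact is too limited to say how common it is, but these titrations will show whether it affects your protein.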